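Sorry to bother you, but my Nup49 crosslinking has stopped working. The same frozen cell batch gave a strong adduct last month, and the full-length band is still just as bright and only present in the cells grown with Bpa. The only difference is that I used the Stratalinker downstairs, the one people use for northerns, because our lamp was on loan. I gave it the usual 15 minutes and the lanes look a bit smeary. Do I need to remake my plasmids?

No, your plasmids are almost certainly fine, and the likely culprit is the wavelength. A Stratalinker used for northerns normally has 254 nm bulbs, whereas Bpa needs about 350 to 365 nm. Fifteen minutes at 254 nm damages proteins and nucleic acids, which would explain both the smear and the missing adduct. Your bright, Bpa-dependent full-length band shows that incorporation is still working.

Here is what I would do next:

1. Read the label on the bulbs downstairs, with the unit off. A marking of 254 nm or G8T5/G15T8 means germicidal tubes, which are usually clear glass.
2. Get your own lamp back, borrow another 365 nm source, or fit 365 nm bulbs to the Stratalinker. If you swap them, run in time mode because the sensor may not read the new wavelength correctly, and put the originals back for the northern users.
3. Thaw a fresh aliquot of the same batch, since the irradiated material cannot be rescued. Spread the cells in a thin layer in an open dish on ice, a few centimetres from the bulbs.
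4. Use your usual 15 minutes with your own lamp. With an unfamiliar source, try 5, 15 and 30 minutes, as intensities vary considerably. Include an unirradiated sample and cells grown without Bpa, and load some of last month's successful sample if you have any left.

If the bulbs turn out to be 365 nm already, the next suspects are a lower dose and sample heating. The tubes in a Stratalinker sit well above the chamber floor, so raise the dish towards them, keep it on an ice-cold metal block, and run the same time course.

Should the smear also appear in the unirradiated lane, suspect degradation during thawing or lysis, and use a rapid TCA extraction. Otherwise, I would expect the adduct to return as soon as you are back under your usual lamp.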